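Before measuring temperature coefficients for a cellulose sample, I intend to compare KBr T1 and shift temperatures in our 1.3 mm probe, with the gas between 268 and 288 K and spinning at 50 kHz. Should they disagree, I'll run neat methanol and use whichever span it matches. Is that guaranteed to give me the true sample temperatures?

Go ahead, but treat the span that methanol supports as a working choice. Methanol involves another sample and another run, and matching spans do not prove its absolute temperatures.

The comparison is worthwhile. At 700 MHz, in this probe size and near your settings, the KBr readings can be roughly 10 K apart, with T1 covering half again the shift's span. The cause is unknown and findings vary among labs, so your own measurements must decide.

Fix the shift reference at a known temperature independently of T1. Collect paired readings at three stable settings, at low speed and 50 kHz, and remeasure the first to catch drift. Judge absolute values and spans separately. If both agree well enough, retain your normal calibration.

If either fails, review the referencing and fits before loading methanol. Keep the probe, settings, speed and gas flow the same, and convert its hydroxyl–methyl separation Δ, in ppm, to kelvin with 409.0 − 36.54Δ − 21.85Δ².

When methanol supports one span, use it and describe the mismatch. When all three differ, calculate your coefficients three ways and report the range.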